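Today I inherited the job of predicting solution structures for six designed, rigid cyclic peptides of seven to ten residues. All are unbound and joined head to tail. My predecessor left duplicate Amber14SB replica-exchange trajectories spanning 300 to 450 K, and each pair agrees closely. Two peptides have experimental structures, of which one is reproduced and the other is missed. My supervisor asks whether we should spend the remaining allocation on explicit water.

What I need most is variety among protocols. Duplicates share their torsional barriers, so both can sit in a basin whose exit demands simultaneous ψ flips. Different protocols tend to get stuck in different places while finding the native basin in common. Explicit water could cost up to a hundredfold more with no dependable gain.

For the missed peptide, I will first trace the mismatched dihedrals and raise only the temperature ceiling. Depletion of its cluster at 300 K would suggest trapping. Swapping in Amber96 ψ parameters gives me another diagnostic.

Then I will simulate all six in generalized Born solvent, pairing Amber96 and Amber14SB each with replica exchange (eight replicas, 1 μs apiece) and simulated tempering (10 μs, 300–500 K). After dropping the first 10%, I will merge equal numbers of 300 K frames, align backbones, retain principal components covering 80% of coordinate variance, and apply HDBSCAN. The biggest cluster's centroid is my prediction.

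This mainly insures against an unlucky protocol and can still fail, so the two known structures are my check. I must not quote merged cluster sizes as equilibrium probabilities.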